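Proteins use their parts more than once, so a mutation aimed at one ability often takes away a second.

Swap tyrosine for phenylalanine in the tail of a certain bacterial kinase, and you prevent phosphorylation there. Yet the protein can act as though phosphorylated, probably because you have also removed a hydroxyl group that holds subunits together. You then read the regulation backwards.

Or mutate the surface through which the kinase BRAF pairs up, to ask whether a drug's effect needs pairing. Some drugs now bind less well, so a lost response may just mean an emptier pocket. In each case, the mutant's label describes only part of the damage.

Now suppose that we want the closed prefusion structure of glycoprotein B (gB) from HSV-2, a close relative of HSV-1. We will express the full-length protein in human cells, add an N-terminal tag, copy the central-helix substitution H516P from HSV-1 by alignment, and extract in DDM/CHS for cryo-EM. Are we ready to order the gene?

Again we are disabling a part and assuming that only one thing needs it. The straight helix corresponds to the hydroxyl or the pairing surface: we break it to stop the postfusion form, but the closed form uses it too. In HSV-1, that is probably why H516P yields only an open, primed intermediate. For HSV-2 this is a suspicion, but we risk publishing an intermediate as the resting structure.

So change the order. Full-length wild-type HSV-1 gB is about 80% closed in DDM/CHS at pH 8, so try wild-type HSV-2 gB that way first. Subclassify the particles, counting sealed and cracked apexes separately. If you need uniformity, try the equivalent of S392C/A527C, the disulfide that keeps HSV-1 gB closed, without proline, and check its structure against wild type.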